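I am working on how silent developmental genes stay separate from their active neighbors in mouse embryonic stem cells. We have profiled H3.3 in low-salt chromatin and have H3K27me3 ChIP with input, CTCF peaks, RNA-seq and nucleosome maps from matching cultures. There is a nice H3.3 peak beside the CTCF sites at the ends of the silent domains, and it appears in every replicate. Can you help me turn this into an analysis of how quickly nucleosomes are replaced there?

The most useful addition is a direct measurement of replacement, such as CATCH-IT, which metabolically labels new histones. H3.3 abundance depends on which variant gets deposited and how long it stays, so even a reproducible peak need not mean rapid exchange. At dCTCF-bound H3K27me3 boundaries in Drosophila cells, H3.3 peaks where turnover is locally low, although the two rise together at GAGA factor sites. That evidence is limited to averages in one fly line. It cannot give the direction in mouse, which you will have to measure.

1. Label new histones under the culture conditions you used for H3.3.

2. Bin input-normalized H3K27me3 at 200 bp. Calculate T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero. Find candidates with 4 kb flanks and a threshold from randomly resampled bins. Place each boundary at the bin maximizing |T(4 kb) × T(600 bp)|. This needs sharp transitions, so avoid partly differentiated cultures.

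3. Put the silent side on the left throughout, and verify that expression and active marks are higher on the right.

4. Separate boundaries by whether CTCF, or any other mapped protein, binds within 1 kb. Keep CTCF sites elsewhere as a comparison, since pooling could conceal opposite behaviors.

5. Plot H3.3, new-histone label and nucleosome density for each set. Judge replacement by the label at the H3.3 peak relative to its flanks. In place of the fly GAGA factor control, use active promoters, where both signals are expected to rise.

6. Check that any fall in label survives accounting for occupancy, because missing nucleosomes can mimic slow replacement.

Until you have the labeling, write only that these boundaries are enriched for H3.3, and leave out any suggestion of faster turnover.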